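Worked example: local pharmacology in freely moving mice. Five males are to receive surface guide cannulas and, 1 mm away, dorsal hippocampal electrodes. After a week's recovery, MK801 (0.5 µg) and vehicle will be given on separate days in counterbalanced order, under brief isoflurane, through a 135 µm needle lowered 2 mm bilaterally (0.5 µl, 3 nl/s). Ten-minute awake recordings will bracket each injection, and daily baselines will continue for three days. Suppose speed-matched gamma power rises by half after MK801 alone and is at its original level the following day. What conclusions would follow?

Your electrodes report summed synaptic currents, so gamma could also change with running, recovery from isoflurane or the disturbance of injection. If MK801 did nothing, though, anaesthesia and needle effects would appear equally on vehicle days, and extra gamma due to running would largely vanish with speed matching. A 50% rise confined to the drug session fits neither explanation, and the return to baseline argues against lasting damage or electrode drift.

Spread is the other consideration, since MK801 is lipophilic. Even if 0.5 µg per side escaped entirely, it would amount to roughly 0.04 mg/kg, below the usual 0.1 mg/kg or more used for strong systemic effects. The infusate is millimolar and delivered about 1 mm from the electrodes, so action in and around the hippocampus is much more likely, although some overlying cortex may be exposed.

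You could conclude that dorsal hippocampal MK801 infusion increases local gamma power beyond any effect of locomotor speed or the procedure, consistent with NMDA receptor blockade, and that the effect resolves by the next day. The preparation therefore supports repeated within-animal drug comparisons in these male mice. It does not identify the responsible cell type or show when within that day recovery occurred.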